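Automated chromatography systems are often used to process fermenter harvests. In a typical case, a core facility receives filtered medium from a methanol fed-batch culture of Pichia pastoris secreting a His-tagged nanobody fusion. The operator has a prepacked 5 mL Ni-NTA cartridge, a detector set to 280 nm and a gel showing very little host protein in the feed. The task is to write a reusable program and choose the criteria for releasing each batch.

A sharp elution peak and a clean gel are insufficient release criteria for this material. Proteins from methanol-induced Pichia may carry a tightly associated yellow pigment, which neither measurement distinguishes from the product. Because it travels on the protein, the pigment persists after the wash trace has flattened, and it withstands imidazole, concentrated salt and even subsequent anion exchange.

The program should therefore include a block of lauryldimethylamine N-oxide (LDAO), a zwitterionic detergent that can free immobilized nanobodies of pigment without appreciable loss. Detergents are not interchangeable for this purpose. Triton X-100 fails, and Empigen, though also zwitterionic, is only partly effective.

The feed is first dialyzed against PBS to promote binding. With a running buffer of 20 mM Tris, 150 mM NaCl, pH 8.0, the program proceeds as follows.

1. Load the dialyzed feed onto the cartridge.
2. Pump 100 mL (20 column volumes) of buffer containing 20 mM imidazole.
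3. Pump 100 mL of buffer containing 1% LDAO, collecting the outflow separately.
4. Pump 150 mL (30 column volumes) of detergent-free buffer. Fix this block by volume, since the 280 nm trace does not reliably report LDAO.
5. Switch to buffer containing 300 mM imidazole and collect the product.

The procedure is unproven beyond a small group of nanobodies on Ni-NTA, so each new product needs two scouting runs, one omitting the detergent. Adjust the eluates to the same protein concentration and take full spectra with elution buffer as the blank. Pigment appears as a wide band centered near 400 nm. An acceptable batch is colorless and has no measurable absorbance between 350 and 500 nm, and a product that achieves this untreated needs no detergent block.

Examine the collected outflow by SDS-PAGE and assay both eluates for activity. Where activity drops, 0.1–0.5% LDAO may be tried, although pigment removal must then be confirmed afresh. Batches intended for detergent-sensitive work also require a residual LDAO measurement.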